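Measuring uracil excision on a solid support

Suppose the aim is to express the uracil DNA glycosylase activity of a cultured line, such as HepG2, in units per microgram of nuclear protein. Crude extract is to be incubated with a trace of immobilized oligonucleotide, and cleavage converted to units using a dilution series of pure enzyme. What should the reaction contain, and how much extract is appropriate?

The essential additive is competitor DNA. Without it, HepG2 extract appears nearly inactive despite abundant enzyme. The extract prevents excision, and its other proteins are thought to hide the lesion. Extra extract deepens the loss, dilution does not cure it, and the pure enzyme series looks normal throughout.

For a different extract or enzyme, accept a low value only after comparing several loads with and without competitor. For HepG2, make up samples and standards alike with 1 µg/ml herring sperm DNA and load about 2 µg per well, comfortably within the proportional range.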